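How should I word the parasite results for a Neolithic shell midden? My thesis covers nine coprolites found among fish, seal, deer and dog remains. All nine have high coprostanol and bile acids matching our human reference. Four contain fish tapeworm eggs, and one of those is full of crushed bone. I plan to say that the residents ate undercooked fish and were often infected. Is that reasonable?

Best answer: You can already say that the tapeworm was present locally. Saying that residents carried it takes host DNA, because dogs lived there and also catch fish tapeworm. Even a clean human lipid profile can accompany mostly dog DNA. How often this happens is unknown, as the evidence is sparse.

Start with the bony specimen, but test all nine, since the unremarkable ones could be canine too. Extract about 0.25 g from each core and obtain a few million shotgun reads. Deduplicate them and classify against a broad database covering humans, dogs and livestock. Report dog and human counts, plus the dog share of their sum. Run blanks, midden sediment and coprolites of secure origin for comparison, as there is no established threshold. Look for short fragments with C-to-T changes at their ends, and consider whether people ate dog meat.

Where authenticated DNA agrees with the lipids, write "human." Where dog dominates, report the conflict, write "possibly canine" and remove it from your human count. Without usable DNA, write "human-like lipid profile, producer unconfirmed."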